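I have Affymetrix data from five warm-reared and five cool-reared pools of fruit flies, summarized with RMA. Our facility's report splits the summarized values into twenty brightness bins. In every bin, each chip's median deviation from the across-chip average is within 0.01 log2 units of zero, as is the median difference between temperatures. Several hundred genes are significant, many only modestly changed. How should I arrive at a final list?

You can use the RMA values as they stand. Long lists of small changes become doubtful when the bulk of the log ratios drifts away from zero at certain intensities, which can happen after RMA, particularly if regulation is mostly in one direction. Your facility's bins already address that. They describe the summarized data, and they sit at zero from dim to bright, both chip by chip and between temperatures. Further normalization would have practically nothing to remove.

Drop the control probe sets and fit the usual two-group model in limma, treating each pool as one replicate. Include processing batch if your design had batches. Compute moderated t-statistics, apply the Benjamini–Hochberg adjustment, and keep the genes that meet the false discovery rate you chose beforehand.

Report each gene's log2 fold change and confidence interval beside its adjusted p-value. Keep the modest changes, adding a minimum effect size only if your biological question calls for one. Confirm any genes central to your argument in freshly reared flies, as you normally would.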